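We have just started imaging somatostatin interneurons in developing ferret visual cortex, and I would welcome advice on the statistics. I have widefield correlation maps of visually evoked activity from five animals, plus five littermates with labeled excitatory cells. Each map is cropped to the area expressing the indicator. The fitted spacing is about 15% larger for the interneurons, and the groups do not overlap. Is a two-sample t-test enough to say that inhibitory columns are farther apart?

That test could be significant even if the interneurons had no columns. When a whole labeled area is correlated, a wavelet fit can apparently lock onto its border and return a believable, longish spacing.

The deciding comparison is therefore between each ferret and its own blank. Replace everything inside its cropped area with one correlation value, then rerun the unchanged analysis. Should your code remove the mean, build the blank from a smooth, nonrepeating falloff with matched noise. Calculate real minus blank for every animal, and run a paired test separately for each cell type, giving both wavelengths and the difference's confidence interval. Evidence on how blanks behave across pipelines is thin, so do not borrow anyone else's value.

Also look for recurring patches under a broad filter, such as 0.05–3.2 mm, and confirm that clearly modular excitatory maps keep their spacing when cropped to the interneuron areas.

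Your t-test concerns columns only if both populations are patchy and differ from their blanks. If the interneurons fail, say that their evoked column spacing could not be established.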